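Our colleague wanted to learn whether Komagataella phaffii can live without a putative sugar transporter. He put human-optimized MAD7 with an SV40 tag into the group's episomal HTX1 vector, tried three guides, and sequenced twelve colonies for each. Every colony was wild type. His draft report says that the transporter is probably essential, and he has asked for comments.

Calling the gene essential would mistake a weak editor for lethality. In this yeast, MAD7 carrying the SV40 nuclear localization signal usually produces almost no mutants, even in dispensable genes. He should replace SV40 with the host's Set7 signal and copy exactly a human-optimized coding sequence validated with it. The two must be chosen together, since other human optimizations can edit severalfold less. The pairing has limited testing, so he should confirm disruption of GUT1 before retrying several transporter guides. Even then, missing mutants would not prove essentiality.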